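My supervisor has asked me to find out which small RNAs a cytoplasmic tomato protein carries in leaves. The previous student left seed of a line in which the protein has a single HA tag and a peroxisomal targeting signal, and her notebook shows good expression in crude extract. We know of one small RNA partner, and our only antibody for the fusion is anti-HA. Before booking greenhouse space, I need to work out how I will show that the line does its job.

Whatever I measure in these peroxisomes will be what went in, minus what was destroyed or left again. That balance can differ for a protein and its RNA. An HA-tagged carrier may stock the organelle with RNA and be scarcely detectable there itself, despite a heavy band in crude extract. Raising an antibody to the protein would not necessarily help. I only know of sparse Arabidopsis evidence, with no settled mechanism, so tomato needs its own controls.

First comes a companion line with the same tag and no signal. I will verify that nothing follows the signal in the existing construct. The single HA can stay, as a small tag is the sensible choice when I cannot detect an untagged version.

Next I will isolate organelles from both lines on the same day, from roughly 20 grams of freshly cut, unfrozen leaf apiece, and extract both RNA and protein.

One membrane will be for hydroxypyruvate reductase. Another, carrying more peroxisomal protein, will be for HA. I will try increasing loads to choose that amount and write down how the two differ.

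My verdict rests on the known partner. In independent harvests, it has to turn up in peroxisomes with the signal and stay out without it, while being present in both crude extracts. The marker must also show that I recovered similar amounts of organelle. With that pattern I go ahead even if the HA lane is blank. Without either RNA or protein, the question stays open, and a signal hidden by folding is one thing to investigate.

Finally, I will set the peroxisomal RNAs beside an anti-HA pull-down from the companion line. I will not dismiss those missing from the pull-down, because the organelle probably retains RNAs that would fall off during washing. I will use blots or mass spectrometry to check for another RNA-binding protein bringing them along. The result will be a cargo list, which says nothing about binding strength or the share of fusion that entered.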